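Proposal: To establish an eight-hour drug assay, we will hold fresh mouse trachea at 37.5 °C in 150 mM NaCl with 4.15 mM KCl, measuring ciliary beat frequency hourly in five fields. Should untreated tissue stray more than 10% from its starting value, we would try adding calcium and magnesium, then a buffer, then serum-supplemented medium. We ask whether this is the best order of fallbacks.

Review: Every fallback assumes that a well-supplied preparation will give a flat baseline. But keeping isolated tissue active and keeping it unchanged are separate achievements. If it shifts even when well supplied, a search for flatness will reject one usable condition after another.

I expect that here. Your starting bath lets frequency fall by over a quarter in six hours. Phosphate-buffered saline also permits slowing, while L-15 with serum produces a rise. You could work through the whole list and wrongly decide that the assay is impossible.

The addition to try is glucose. With 10 mM (1.80 g per liter, anhydrous), your two salts sustain frequency for twelve hours without added calcium, magnesium or buffer. Expect it to rise by roughly a third, from a cause that is unknown.

Please therefore drop the 10% criterion. Run an eight-hour pilot of the glucose bath beside L-15 with 10% fetal bovine serum, checking flow, viability and pH, which remain unestablished for this recipe. Then judge each drug against untreated tissue from the same mouse, held equally long.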